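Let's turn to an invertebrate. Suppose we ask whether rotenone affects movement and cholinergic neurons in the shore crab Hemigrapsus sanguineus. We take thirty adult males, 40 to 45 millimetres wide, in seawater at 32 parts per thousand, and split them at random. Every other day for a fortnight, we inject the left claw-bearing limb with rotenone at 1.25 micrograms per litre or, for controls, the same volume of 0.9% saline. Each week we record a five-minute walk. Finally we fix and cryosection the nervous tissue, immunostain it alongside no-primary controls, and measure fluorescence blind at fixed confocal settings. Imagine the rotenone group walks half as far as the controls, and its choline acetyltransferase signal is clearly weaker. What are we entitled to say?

Let's start with what both groups go through. Handling and repeated punctures could slow a crab, and 0.9% saline is dilute relative to its haemolymph. But a small injection barely shifts body salts, and both randomized groups share the procedure. To halve walking in only one, the injury would have to be very unequal, which we have no reason to expect if the carriers match.

Next we check the dose. This solution is about 3 nanomolar, so an assumed 100 microlitres delivers roughly 0.1 nanograms. That is remarkably little for such an effect, so we should verify the dilution and any stock solvent, although a surprising potency would not undo the comparison.

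Then we ask what dimmer staining means. Fixed settings and blind measurement make a large imaging bias unlikely, but less enzyme per cell and fewer cells can both weaken the signal.

So, with matched carriers, we can say that repeated rotenone injection reduced walking by about half and lowered choline acetyltransferase immunoreactivity relative to injected controls. That is consistent with an effect on cholinergic neurons. We have not shown that they died, were selectively affected, or caused the slowing, since rotenone could also impair muscle energy supply.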